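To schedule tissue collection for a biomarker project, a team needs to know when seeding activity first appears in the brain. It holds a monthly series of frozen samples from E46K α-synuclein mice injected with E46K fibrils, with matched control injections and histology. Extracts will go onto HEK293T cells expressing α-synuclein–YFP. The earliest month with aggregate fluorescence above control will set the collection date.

Aggregates in dividing cells are shared between daughters, so their amount per cell rises only if growth outruns dilution. In a simple model, A(t) = A(0) × exp[(k − ln 2/T)t], where k is the aggregate growth rate and T is the cell doubling time. With daily division, k must exceed about 0.7 per day. Neurons have no such dilution term.

A matching E46K reporter may therefore accept the fold yet stay dark, making onset appear late or absent. Raising k while preserving compatibility leads to the choice for these mice, which is full-length α-synuclein–YFP carrying E46K plus the aggregation-accelerating A53T mutation.

This kinetic account is unverified and the evidence is limited, so compare both reporters on late brains with confirmed inclusions. At about four days, compute total aggregate fluorescence divided by cell count. Run the series on the line that best separates those brains from its own control-injected background.

Residual inoculum could instead make onset appear early. Require (injected mass × brain fraction per well)/well volume to fall well below the detection limit from a fibril titration before accepting the first positive month.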